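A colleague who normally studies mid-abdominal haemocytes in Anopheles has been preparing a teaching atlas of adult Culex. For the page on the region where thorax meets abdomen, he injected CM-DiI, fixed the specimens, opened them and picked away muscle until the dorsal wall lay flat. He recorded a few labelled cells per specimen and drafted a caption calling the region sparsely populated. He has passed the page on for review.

Opening and cleaning the body wall is what nearly anyone would try, since it works well in the mid-abdomen. Beside the thorax, however, injured flight muscle fibres become stained with CM-DiI and drown out nearby haemocytes. Picking at them adds damage, and fixation cannot be assumed to protect against it. The caption may therefore describe an artefact.

He should inject fresh adults, away from the junction, with about 75 µM CM-DiI and 0.75 mM Hoechst 33342 in PBS. After 20 minutes alive at 27°C, each should be chilled and positioned whole, dorsal surface uppermost, with the wings parted and the thorax uncompressed. He should then promptly count a defined area through the cuticle.

The size of the loss in his Culex is unknown. To find it, he can dissect those same specimens, recount, subtract the second count from the first and look for newly bright fibres. The revised caption should use the intact counts and note that deep cells, or those under dark cuticle, may remain unseen.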